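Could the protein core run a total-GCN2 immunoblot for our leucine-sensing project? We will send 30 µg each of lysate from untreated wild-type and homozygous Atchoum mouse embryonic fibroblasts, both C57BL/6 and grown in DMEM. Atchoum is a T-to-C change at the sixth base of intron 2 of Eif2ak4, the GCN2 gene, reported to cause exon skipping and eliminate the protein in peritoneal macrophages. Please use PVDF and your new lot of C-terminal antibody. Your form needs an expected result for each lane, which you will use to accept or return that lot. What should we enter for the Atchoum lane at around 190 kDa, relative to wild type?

Our two lysates match in strain, cell type, medium and load, so the allele should be the main difference between them. We don't need leucine starvation to see total GCN2, and 30 µg on PVDF is reasonable. Poor transfer at 190 kDa would affect both lanes, but we would notice it as a weak wild-type band.

The less well matched comparison is between our fibroblasts and the macrophages behind the expectation. The mutation sits at the sixth base of the intron, leaving the essential GT of the donor and all the coding sequence intact. A change there weakens pairing with U1 snRNA without necessarily abolishing it, and how often the site is still used depends on the splicing factors a cell contains. Protein could be undetectable in macrophages while fibroblasts make a useful amount of correctly spliced message, and hence full-length GCN2.

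Nor would skipping guarantee an empty lane. Any transcript that preserved the reading frame, or allowed a downstream start, could retain the C-terminal epitope, and a small deletion would be hard to resolve in a protein this large. We can't tell from the information given whether such a product is made or stable.

That matters because the form turns our prediction into a test of the antibody. If we write "absent", a good lot detecting real residual protein could be returned. With both the lot and the fibroblast phenotype unverified, these two lanes cannot distinguish leaky splicing from a cross-reacting band.

We should enter: "Band at about 190 kDa likely present, weaker than wild type; not a validated negative control." Residual protein is our best forecast, though we are only moderately confident and cannot predict the amount. Ask the core to judge the lot on a clean, correctly sized wild-type band, and not to return it because of Atchoum signal.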